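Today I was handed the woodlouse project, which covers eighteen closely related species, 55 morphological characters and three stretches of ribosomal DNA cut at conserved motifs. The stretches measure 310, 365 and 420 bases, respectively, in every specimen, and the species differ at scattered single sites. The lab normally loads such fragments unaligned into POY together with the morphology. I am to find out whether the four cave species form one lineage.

My first question is whether the morphology could change which bases get compared. POY chooses the alignment along with the tree. When ribosomal fragments vary in length, many gap placements cost about the same, and the search can pick those that suit the morphological tree, concealing molecular conflict. With such data I would fix the positions established by secondary structure, leave only ambiguous regions free, and separate non-homologous helices.

Here, though, each stretch has the same length in every specimen, and the differences are isolated substitutions. Sliding bases would require an insertion and a compensating deletion, and would disrupt matching neighbors. There is no competitive alternative alignment for morphology to favor. Building structural models would gain me next to nothing, so I will follow the lab's routine.

1. I will check that the taxon names agree across files, then load the three fragments and the morphological matrix.
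2. I will set equal costs for substitutions and indels and give morphology a weight of one.
3. I will build trees from many random addition sequences and swap branches until independent searches keep reaching the same shortest length.
4. I will save the strict consensus of the shortest trees and export the implied alignment, which I expect to contain no gaps.
5. I will calculate Bremer support. If the cave species form a clade, its support is the length of the shortest tree lacking that clade minus the length of the best tree.
6. I will analyze the molecules and morphology separately to see where the signal comes from.

The two sources could still disagree, especially as cave animals often lose eyes and pigment independently. Any such disagreement will remain visible as extra steps on the combined tree, and I can report it in the ordinary way. I will start the searches this afternoon.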